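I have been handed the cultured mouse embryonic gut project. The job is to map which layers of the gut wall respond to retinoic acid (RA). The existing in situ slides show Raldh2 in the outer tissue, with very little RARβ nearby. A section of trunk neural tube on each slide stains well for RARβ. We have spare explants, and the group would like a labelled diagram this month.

Before I leave any layer blank, I need to know whether RARβ can report RA there. The neural tube vouches only for the probe. The late chick tailbud is my warning: it has active signalling but little RARβ, and Crabp2 shows what RARβ misses. Their response elements differ (DR1/DR2 for Crabp2, DR5 for RARβ), though that is not a proven explanation.

I will therefore probe for both, making sure my Crabp2 template is not Crabp1, and add Cyp26a to look for sinks. Then comes the part that matters most. I will give matched gut explants 24 hours in vehicle, RAR and RXR antagonists at 5 µM, disulfiram at 1-10 µM, or all-trans RA at 100 nM. I will check tissue health, develop the stains together and score each layer separately.

A gene earns a place in my diagram only where blocking RA lowers its staining. Induction alone is insufficient. The chick evidence is qualitative and may not transfer to mouse gut, so layers without a validated readout will be labelled unresolved.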